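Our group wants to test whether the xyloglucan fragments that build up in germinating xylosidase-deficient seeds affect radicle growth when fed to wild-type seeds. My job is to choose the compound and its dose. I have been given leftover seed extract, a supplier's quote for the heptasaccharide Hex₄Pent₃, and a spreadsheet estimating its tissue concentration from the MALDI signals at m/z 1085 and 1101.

A signal at 1101 can come from the potassium adduct of this sugar (1101.312) or the sodium adduct of its oxidized form (1101.333), and routine MALDI merges them. Oxidation can be extensive in seeds like ours. If I trust the spreadsheet, I may feed too much unmodified sugar while leaving out a major product.

Before ordering, I need negative-mode LC-MS/MS at high resolution. With no metal on the ions, the unmodified sugar falls at 1061.341, and an oxidized form stays 15.995 Da above it at 1077.336. I will fragment the latter and look for 941. That loss of 136 Da, where an ordinary reducing-end hexose loses 120 Da, would put the oxygen on that residue. I will also take a pure standard through a fresh extraction to see whether our handling oxidizes it.

For the dose, I must integrate the forms separately and calibrate with standards, since the oxidized one may respond more strongly. If it is abundant, feeding the catalogue sugar answers only part of our question. Its biological role is unknown, so I cannot assume the two act alike.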